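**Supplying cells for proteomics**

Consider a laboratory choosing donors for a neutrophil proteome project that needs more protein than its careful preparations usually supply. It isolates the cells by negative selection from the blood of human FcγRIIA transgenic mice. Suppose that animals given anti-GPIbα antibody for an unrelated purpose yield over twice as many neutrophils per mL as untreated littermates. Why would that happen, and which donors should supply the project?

Yield reflects both how many neutrophils circulate and what fraction survives selection. Anti-GPIbα depletes platelets, which can raise yield in this strain, though evidence on the size is sparse. Platelet-bound neutrophils may otherwise be discarded, or depletion may raise blood counts. Yield alone cannot tell which.

Count Ly6G-positive cells and their CD41-positive fraction on both sides of selection. If untreated blood is rich in aggregates, compare depleted with isotype-treated donors, monitoring for bleeding, shock and thrombosis. Choose depleted donors if yield improves while activation and protein profiles hold steady.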